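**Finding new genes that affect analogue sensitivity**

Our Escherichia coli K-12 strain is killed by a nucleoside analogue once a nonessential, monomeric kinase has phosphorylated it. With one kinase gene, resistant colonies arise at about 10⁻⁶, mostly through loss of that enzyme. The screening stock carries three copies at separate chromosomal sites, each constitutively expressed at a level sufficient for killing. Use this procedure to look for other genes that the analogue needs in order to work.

1. **Consider how the protein works.** Added copies can fail to mask resistance when a drug activates an oligomer, because faulty subunits can trap good ones, particularly if the mutated copy dominates expression during treatment. This kinase acts alone, so a damaged copy leaves the other enzymes working. The standard design applies.

2. **Multiply the frequencies.** Three independent losses are needed, giving roughly 10⁻¹⁸. That route should contribute no colonies at bench scale.

3. **Select at full scale.** Spread about 10¹⁰ cells in total across plates, using several independent cultures. Mutations elsewhere may be rare, and separate cultures keep you from collecting only siblings.

4. **Include the single-copy strain.** Plate 10⁸ cells and expect roughly 100 colonies. This shows that the conditions allow resistant cells to grow.

5. **Restreak survivors on the analogue.** This removes cells that escaped only through crowding.

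6. **Sequence confirmed isolates and the starting stock.** Verify the kinase loci as usual, then prioritize genes hit in independent cultures. Test those genes by complementation, since a mutation alone does not establish its role.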